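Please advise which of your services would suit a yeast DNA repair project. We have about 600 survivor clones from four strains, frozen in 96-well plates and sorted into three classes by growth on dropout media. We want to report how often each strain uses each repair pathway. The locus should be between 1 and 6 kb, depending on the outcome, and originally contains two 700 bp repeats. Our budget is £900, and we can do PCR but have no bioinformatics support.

I'm an AI assistant and don't offer laboratory services, but I'd recommend your own PCR followed by commercial Sanger sequencing of a subset. Your growth classes supply the frequencies only if each represents one pathway. If single-strand annealing between your repeats deletes one marker and rebuilds another, leave double negatives unassigned until typed. In some mutants they carry the annealed product despite failing to grow, so counting them as end joining could suggest a false pathway switch.

1. Pick eight random clones per class per strain, 96 in total, plus eight more per strain from any double-negative class. Amplify with a long-range polymerase and primers outside both repeats, including the parent as a control.
2. Size the products on a 0.8% gel. Repeats can generate false deletion bands, so check ambiguous clones and failures with junction PCRs.
3. Sanger sequence the sampled double negatives and about 32 other representative products across the break site or junction, allowing roughly £250 to £500 for one read each. You can align the traces in Benchling. Assign end joining only where you see its junction.
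4. Send unexplained products for nanopore amplicon sequencing with a consensus sequence supplied, typically £10 to £20 each. Reserve about £250 for PCR reagents.

If a class proves mixed, type all its members by PCR. Report proportions per strain with 95% confidence intervals, up to about eight percentage points either way for 150 clones, and wider where you reassign a class from a subset. This assumes the survivors were picked randomly and arose independently. Include survival frequencies if available, and describe pathways as inferred, since different mechanisms can leave identical products.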